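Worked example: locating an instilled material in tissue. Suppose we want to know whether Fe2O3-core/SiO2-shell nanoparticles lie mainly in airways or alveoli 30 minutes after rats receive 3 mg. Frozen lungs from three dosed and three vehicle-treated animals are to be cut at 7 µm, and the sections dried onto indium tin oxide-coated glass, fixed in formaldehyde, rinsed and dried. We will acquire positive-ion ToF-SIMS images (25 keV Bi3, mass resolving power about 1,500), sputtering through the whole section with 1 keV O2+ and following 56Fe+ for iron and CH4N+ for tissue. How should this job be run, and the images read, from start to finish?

If this job gave the wrong location despite clean vehicle sections, I would look first at fixation and rinsing. Vehicle lungs cannot reveal particle loss, and at 30 minutes much of the dose is still extracellular. To reverse your answer, though, washing would have to strip most of one compartment's load. Drying first attaches agglomerates to the tissue and slide, and formaldehyde crosslinks the surrounding protein without appreciably dissolving the particles. Some loss from airway lumens is plausible, but wholesale redistribution is unlikely. Dark-field images before and after the wet steps would show it.

The other suspect is peak identity. Separating 56Fe+ from Si2+ and CaO+ needs a resolving power of roughly 3,000 and 2,500, so your channel includes both. However, Si2+ from the shells marks the same particles, while tissue CaO+ and blood iron also appear in vehicle lungs and should be weak beside concentrated deposits from 3 mg. Glass could contribute once the coating is breached, particularly under empty airspaces, but that would produce a late, broad signal following the indium rise. Retaining depth information lets you exclude it.

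I would run the job as planned. Freeze the lungs without lavage or liquid inflation, sample systematically from hilum to periphery, rinse gently, and outline airways and alveoli on optical images before sputtering. Acquire full spectra with charge compensation and pixels of about 1 to 2 µm, following Si+, 54Fe+ and In+ alongside your two ions. Sum the layers through the tissue, excluding substrate breakthrough locally. Accept spots that exceed the vehicle background and coincide with silicon, checking that strong spots show a mass 54 to 56 ratio near 0.06. Overlay them on CH4N+ and compare integrated signal by compartment, weighted for the area sampled, since the brightest airway clump need not hold the largest share. Expect patchy, mainly alveolar deposits along the septa, with some airway material, and treat the proportions as semiquantitative.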